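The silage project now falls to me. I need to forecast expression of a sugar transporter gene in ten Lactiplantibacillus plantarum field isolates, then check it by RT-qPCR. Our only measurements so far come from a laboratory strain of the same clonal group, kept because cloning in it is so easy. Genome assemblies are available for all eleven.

That easy cloning makes me doubt the baseline. Our strain may lack a restriction-modification system that its relatives carry, leaving identical promoters differently methylated. I will compare intact systems across the assemblies, confirm differences with a methylation-blocked digest, and look for the motif just upstream of the transporter gene. If carriage differs, I will extend our existing numbers only to isolates that match the laboratory strain. For the rest, I will first measure a carrier beside a noncarrier, because methylation could raise expression, lower it or leave it alone.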